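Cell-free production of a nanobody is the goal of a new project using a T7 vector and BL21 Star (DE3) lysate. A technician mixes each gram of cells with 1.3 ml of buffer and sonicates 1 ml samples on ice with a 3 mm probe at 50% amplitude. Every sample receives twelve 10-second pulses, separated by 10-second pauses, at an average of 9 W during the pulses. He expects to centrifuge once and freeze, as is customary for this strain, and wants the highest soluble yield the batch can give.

**1. What dose did the cells receive, and why does it matter?**

Twelve pulses last 120 seconds, and 120 seconds at 9 W delivers 1,080 J to each milliliter. The custom of freezing this strain directly holds near 540 J/ml. Doubling the dose depresses activity, so following the custom here would forfeit yield, even with T7 transcription.

**2. How should he finish this batch?**

He should include a run-off incubation to regain activity. After adding DTT to 3 mM, he clears the lysate at 12,000 × g for 10 minutes at 4°C. He then warms the supernatant at 37°C for an hour, repeats the centrifugation, and flash-freezes the cleared extract. The size of the benefit is not well established, so he should save some unwarmed extract and compare soluble nanobody yields in triplicate.

**3. If the incubation helps, should every future batch receive it?**

No, because its value depends on the lysis energy. Six such pulses would deliver about 540 J/ml, and that dose without run-off is usually the best choice. His protocol should specify energy and incubation as a pair.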